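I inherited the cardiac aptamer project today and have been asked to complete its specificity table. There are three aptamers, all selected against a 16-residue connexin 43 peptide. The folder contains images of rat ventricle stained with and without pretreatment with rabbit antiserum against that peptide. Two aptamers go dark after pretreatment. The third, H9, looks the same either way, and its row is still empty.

I nearly typed "off-target", but that assumes the serum covers all sixteen residues. An epitope might take only half of them, and H9 could have picked a stretch that was poorly immunogenic. I'll write "unresolved".

I mainly need to know whether antibody-bound peptide still catches H9. I'll coat protein A beads with the antiserum, wash, and split them for an hour with 3 µM peptide or buffer. After three washes, both get 1 µM aptamer for an hour, with a blocked aptamer run separately. I'll wash three times, elute with 0.15 M NaOH, neutralise with equimolar HCl and measure replicates against qPCR standards. Copies with peptide divided by copies without should rise only for H9 if it has its own site.

That won't identify what it stains in heart. For that, I'll pre-incubate 250 nM H9 with 50-fold excess recombinant target and keep the competitor present throughout staining. H9 should fade, and an unrelated aptamer shouldn't. I'll also blot a pull-down for endogenous connexin 43. Agreement would justify keeping H9, though knockout tissue would be stronger evidence.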